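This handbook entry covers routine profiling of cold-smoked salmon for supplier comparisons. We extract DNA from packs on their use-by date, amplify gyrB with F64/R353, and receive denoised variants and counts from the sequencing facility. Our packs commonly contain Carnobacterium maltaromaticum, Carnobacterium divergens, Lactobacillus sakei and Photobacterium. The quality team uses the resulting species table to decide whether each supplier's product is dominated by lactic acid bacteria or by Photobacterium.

Carnobacterium and Photobacterium respond very differently to this primer pair. Roughly 70–95% of Carnobacterium reads come from parE, a paralogue of gyrB, while Proteobacteria such as Photobacterium yield gyrB alone. Excluding parE as off-target would reduce Carnobacterium counts some 3- to 20-fold and could reverse the verdict on a supplier. We therefore count both genes.

1. Maintain a reference of gyrB and parE from multiple genomes per species, trimmed to the amplicon and labelled by gene and species. Without parE entries, most Carnobacterium reads have no correct match.
2. Classify the facility's complete variant table against both genes together. Derive cutoffs from reference distances within and between species, because a blanket 98% can reject strains that share only 94–95% gyrB identity with their own species.
3. Report (species gyrB + species parE) / (sample gyrB + sample parE). This is the step that most affects the answer. Leave the sums unhalved, since they do not tend to run high and halving would penalise the lactic acid bacteria again.
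4. Record parE / (gyrB + parE) for every species and pack. The fraction is fairly stable within a species, so a departure much beyond 10–15 percentage points calls for a look at read numbers and assignments.
5. Count lineages within each gene separately, because one strain can contribute a variant to each.
6. Include a mock community, and send a subset of packs for genus-level 16S profiling or species-specific qPCR. For qPCR, convert proportions using total bacterial load, fit a regression on log scales, and review residuals by species. The expected losses above are calculated from read shares, so these controls are our direct check on accuracy in salmon.
7. Label the table semiquantitative, and add 16S for any unfamiliar product, because this marker can miss an abundant genus.
8. Remeasure the shares after changing primers or cycling conditions, since either can alter the balance between the genes.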